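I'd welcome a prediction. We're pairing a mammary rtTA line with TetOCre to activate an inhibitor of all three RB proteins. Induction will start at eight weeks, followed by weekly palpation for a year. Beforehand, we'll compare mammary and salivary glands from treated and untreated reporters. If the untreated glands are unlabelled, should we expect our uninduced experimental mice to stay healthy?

You'd be extending "off" from two tissues to a whole animal. Suppression is often incomplete, and a small remainder can have large consequences. Software told to remove all variation from a speaker's heard vowels can still deliver much of it, probably through processing errors, so the setting is no proof of the output.

Here, any stray Cre activity leaves a permanent change that may make cells multiply. Clean glands could give you false confidence in your controls.

There is a close precedent. Pax8rtTA;TetOCre recombines in thymic epithelium without doxycycline, although the oviduct looks clean, and RB family inhibition then causes lethal thymic enlargement. For your combination that's a suspicion, which needs testing.

Add tissues where RB loss could cause disease, particularly thymus, to those your promoter predicts. Start with six reporters per group, and score labelled thymic cells as a fraction of keratin-positive cells, above all in untreated animals. If you find labelling, pilot the real genotype with and without doxycycline, comparing breathing, thymus weight and histology with Cre-negative littermates through your endpoint.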